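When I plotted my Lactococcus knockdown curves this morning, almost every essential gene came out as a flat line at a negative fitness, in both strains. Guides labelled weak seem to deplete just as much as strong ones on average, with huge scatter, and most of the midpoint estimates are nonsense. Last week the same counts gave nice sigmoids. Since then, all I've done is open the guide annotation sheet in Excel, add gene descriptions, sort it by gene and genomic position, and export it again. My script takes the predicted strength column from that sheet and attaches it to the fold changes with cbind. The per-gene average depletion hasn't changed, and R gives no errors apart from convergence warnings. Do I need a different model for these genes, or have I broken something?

You've almost certainly broken the pairing between guides and strengths, and the model is fine. cbind matches rows by position, so after you sorted the sheet, fold changes received other guides' predicted strengths. That produces a flat line at each gene's mean, huge scatter and meaningless midpoints, while leaving average depletion unchanged.

1. Confirm it by comparing the guide ID columns of the two tables with identical(), or just view them side by side. If you still have last week's annotation file, rerunning with it should restore the sigmoids.

2. Replace cbind with a join on a unique guide ID. With your own column names, that is `dat <- dplyr::left_join(fc, ann, by = "guide_id")`. The spacer sequence also works as a key if it is unique, but gene name does not. If the fold changes have no identifiers, regenerate them from the count table with the IDs retained.

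3. Add stopifnot() checks that IDs are unique in both tables, the row count is unchanged by the join, and every targeting guide has a numeric strength. The next mismatch will then stop the script.

4. Refit, and compare a few genes with last week's plots. The midpoints should match. Regenerate anything else that used strengths from the edited sheet, including comparisons between strains.

If the curves stay flat after a proper join, Excel probably sorted only some columns, separating IDs from strengths within the sheet itself. Joining cannot repair that, so restore the original from version history or rerun the strength predictions from the library design file. If some guides fail to match, look for IDs that Excel turned into dates or stripped of leading zeros.

Your counts are unaffected, so nothing needs repeating at the bench. Keep the original annotation read-only and add the descriptions in R from now on.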